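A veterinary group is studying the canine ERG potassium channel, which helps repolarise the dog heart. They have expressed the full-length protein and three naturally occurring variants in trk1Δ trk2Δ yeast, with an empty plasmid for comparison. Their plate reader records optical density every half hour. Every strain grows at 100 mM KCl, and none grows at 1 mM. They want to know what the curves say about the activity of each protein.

A hasty report would call all four proteins inactive, although working channels could give exactly these curves.

Let K be external potassium. The host takes up some through residual routes, at a rate H(K), and the channel adds C(K). In a simple model, appreciable growth requires total uptake to exceed a minimum Q. Empty-plasmid cells therefore grow when H(K) > Q, and channel-bearing cells grow when H(K) + C(K) > Q. The two differ clearly only where

Q − C(K) < H(K) < Q.

An efficient uptake protein makes C large, extending this window to 1 mM or below. However, yeast rests at an estimated −200 mV or so, and this mutant is more negative still, so a depolarisation-activated channel should seldom open. With C small, H must already be close to Q. **Selection must therefore sit just below the empty-plasmid growth threshold.** For full-length human ERG (hERG), that means about 5–10 mM KCl, with 7.5 mM a sensible first guess.

1. Prepare inducing medium, buffered to pH 6.0 without potassium, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Use the real assay base, since ammonium, pH and contaminating potassium move the threshold.
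2. Pregrow wild-type-channel and empty-plasmid cells with 100 mM KCl, wash thoroughly, and inoculate at OD 0.05.
3. Record for four to five days at room temperature. Verify rescue before using 30°C.
4. Calculate each rate μ as the slope of ln(OD − blank) against time.
5. Choose the concentration that reproducibly maximises μ(channel) − μ(empty) while the empty plasmid stays nearly flat. If neither grows, go higher, and if both grow, go lower.
6. Score variants there against both controls and a known inactive allele. Poor growth at 100 mM suggests toxicity or an unhealthy culture.

The voltage explanation is untested, and hERG rescue is inconsistent across laboratories, so the group must confirm a window for the canine protein.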